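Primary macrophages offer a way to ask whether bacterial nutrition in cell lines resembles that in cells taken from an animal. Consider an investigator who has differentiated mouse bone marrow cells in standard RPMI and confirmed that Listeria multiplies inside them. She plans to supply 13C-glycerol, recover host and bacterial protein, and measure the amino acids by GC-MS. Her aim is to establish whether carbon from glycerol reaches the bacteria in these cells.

The decisive choice is the labelling medium. In J774A.1 macrophages, even 2.5 mM glucose can suppress all detectable glycerol labelling of host and bacteria, so healthy cultures yield a false negative. Prolonged glucose deprivation, however, damages the host. The investigator should therefore grow her cells with glucose, wash them at infection, and supply glucose-free medium containing 20 mM [U-13C3]glycerol for only about six hours. Because the effect is unconfirmed in primary cells, she should compare labelling and viability with and without glucose. Absence of label from both partners leaves her question unanswered.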